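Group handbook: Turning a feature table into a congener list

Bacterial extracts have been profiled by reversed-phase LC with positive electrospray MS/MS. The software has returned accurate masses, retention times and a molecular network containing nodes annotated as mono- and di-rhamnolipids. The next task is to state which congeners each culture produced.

Counting every node could as much as double the list, and merging coeluting nodes under the heavier mass could erase the real products. Mono-rhamnolipids can apparently acquire rhamnose in the source, giving di-rhamnolipid ions with correct formulas and convincing network connections.

1. Overlay traces for pairs with identical chains that differ by 146.0579 Da, because separation happens before any source reaction.

2. Accept both only when each has its own peak. Genuine di-rhamnolipids normally come earlier on C18, provided the gradient resolves the pair.

3. Provisionally assign a shared peak to the mono-rhamnolipid when its ion dominates and the heavier ion only tracks it. Matching apex and shape point to one compound.

4. Compare retention with both standards, since sugar loss also occurs. Look for the heavier ion in pure mono-rhamnolipid at similar concentration, because evidence for addition is still sparse.

5. Assign chains from the accepted compound's MS/MS, and call it putative without a standard or NMR. Record its partner as a probable source artifact so that nobody counts it later.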